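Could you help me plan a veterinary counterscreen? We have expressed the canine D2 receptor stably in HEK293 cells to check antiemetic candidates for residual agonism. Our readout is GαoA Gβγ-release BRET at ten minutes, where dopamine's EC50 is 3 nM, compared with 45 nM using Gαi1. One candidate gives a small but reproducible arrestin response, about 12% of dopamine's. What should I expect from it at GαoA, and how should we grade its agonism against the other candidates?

Expect a curve essentially as tall as dopamine's, around 95-100%. Dopamine's low nanomolar potency, fifteen times that at Gαi1, suggests enough spare receptors for a very weak agonist to saturate the GαoA sensor. Scaling 12% up to a middling plateau would miss this.

1. Use GαoA to detect agonism. Titrate to about 10 µM, leave the fitted top free, and do not label a candidate a strong agonist because it reaches full height.
2. Run aripiprazole alongside. Saturation is not seen in every laboratory, and you should verify it for the canine receptor. If this weak agonist equals dopamine, the heights cannot grade your candidates.
3. Grade them by their Gαi1 or arrestin maxima, also at ten minutes, with GRK2 levels held steady.
4. If pathway preference matters, fit the operational model to each pathway, sharing system maximum and slope. Obtain log(τ/KA), the log ratio of efficacy to functional dissociation constant, and subtract dopamine's value. Only a significant difference between pathways in that normalised value supports bias.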